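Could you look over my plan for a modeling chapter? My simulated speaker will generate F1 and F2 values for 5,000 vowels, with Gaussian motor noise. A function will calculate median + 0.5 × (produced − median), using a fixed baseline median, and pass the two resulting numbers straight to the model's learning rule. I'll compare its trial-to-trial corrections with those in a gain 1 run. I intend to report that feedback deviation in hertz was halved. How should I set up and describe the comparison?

You can report it as halved. Taking the dose from the gain becomes a problem when real speech goes through a shifter to reduce its natural variation. In one custom Audapter mode, for instance, recorded feedback at gain 0 retains about half the mid-vowel deviation, so such experiments need a measurement of their output.

Your learning rule receives the numbers directly from the equation. No audio is shifted or measured, and each feedback deviation is exactly 0.5 times that trial's produced deviation. A vowel 40 Hz above the median arrives 20 Hz above it.

Run both gains with the same median, learning parameters and initial state, and pair the runs by random seed so they share the same motor noise. Repeat over several seeds, calculate the trial-to-trial corrections, and compare them within pairs. Give the equation in the chapter and state that the halving is relative to the deviation produced on the same trial.

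Keep the gain at 0.5 and label that condition "feedback deviation halved."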